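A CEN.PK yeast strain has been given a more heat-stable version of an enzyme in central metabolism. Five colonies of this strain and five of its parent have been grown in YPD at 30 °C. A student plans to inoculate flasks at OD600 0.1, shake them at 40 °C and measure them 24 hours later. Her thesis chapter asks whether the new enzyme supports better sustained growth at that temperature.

A tie after one day could lead her to reject an enzyme that works. To see why, consider what produces the reading.

Growth depends on both inherited and newly made cell components. After n doublings, the share inherited from 30 °C is about 1/2^n, where n = log2(final OD600 / starting OD600). If a flask rose from 0.1 to 1.6, it would have doubled only four times, and its early divisions would have drawn heavily on that inheritance in either strain. This mechanism is plausible but untested, so the formula cannot predict when a difference will emerge. It may stay hidden for a day or two.

Waiting at saturation barely increases n, whereas transfers keep adding to it. She should therefore return each lineage to OD600 0.1 in fresh YPD every 24 hours at 40 °C, carrying over 0.1 × final volume / measured OD600. She should plan seven passages and extend them if the plotted densities have not flattened. Since each passage descends from the previous one, she should average the final three within each lineage and compare strains by a two-sided Welch's t-test.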